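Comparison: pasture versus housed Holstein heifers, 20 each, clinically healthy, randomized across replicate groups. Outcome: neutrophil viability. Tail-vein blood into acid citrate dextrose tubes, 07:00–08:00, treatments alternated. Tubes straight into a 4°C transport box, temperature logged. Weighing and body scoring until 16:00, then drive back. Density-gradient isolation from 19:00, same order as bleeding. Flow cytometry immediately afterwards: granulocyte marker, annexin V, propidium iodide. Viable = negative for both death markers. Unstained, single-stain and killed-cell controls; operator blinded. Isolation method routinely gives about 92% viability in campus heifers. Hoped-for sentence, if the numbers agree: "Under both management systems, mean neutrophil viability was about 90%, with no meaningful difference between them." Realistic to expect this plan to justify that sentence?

The 92% comes from campus heifers, whose blood presumably reaches the bench quickly. Mine would wait about twelve hours at 4°C. Alternating treatments and keeping the bleeding order should balance that wait, while blinding and staining controls protect the measurement. None of these tells me what the wait does to the cells.

Is the cold enough protection? It slows apoptosis, so wholesale death isn't inevitable. But neutrophils are short-lived, and chilling, storage and rewarming can alter their activation, clumping and density. The temperature log only confirms the exposure.

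Density matters because the gradient relies on neutrophils sedimenting as they do in fresh blood. After twelve hours, damaged cells may settle in a discarded layer, clump or disintegrate, and never reach the cytometer. The granulocyte marker identifies those I recover, but cannot count those I lost. So a low result could reflect storage, while 90% could describe a selected set of survivors.

Would the comparison hold anyway? Only if storage and recovery affect both groups alike. If management changes neutrophil fragility, the wait could create a difference, or losing the fragile cells could hide one. Even numbers that agree with my hopes would therefore describe only cells recovered from stored blood.

Twenty heifers per treatment might be enough, provided the confidence interval, allowing for the replicate groups, excludes a meaningful difference. But precision cannot remove a handling bias, and the delay comes mostly from weighing and scoring, which needn't hold up the blood.

I shouldn't expect the present plan to justify that sentence. I'll have the tubes driven back at 08:00 for immediate isolation and staining. Since that still leaves perhaps three hours, I'll first split a few campus samples between fresh processing and that same transport, comparing both viability and neutrophil recovery.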